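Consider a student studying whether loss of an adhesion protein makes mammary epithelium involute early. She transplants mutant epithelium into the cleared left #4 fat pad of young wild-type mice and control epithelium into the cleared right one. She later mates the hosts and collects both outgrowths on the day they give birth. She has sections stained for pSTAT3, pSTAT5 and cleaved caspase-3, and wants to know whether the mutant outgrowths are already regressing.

Each section records the state of the gland it was cut from. When we are explaining poor pup growth in a whole-body mutant, that means examining both #3 and #4, because thoracic glands can involute while #4 markers remain normal. Here, however, the mutant epithelium exists only in one #4 fat pad, and the question concerns that outgrowth. Her samples are the right ones. She should compare alveolar abundance and the three markers between left and right, paired by host, and report the result for the grafts.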